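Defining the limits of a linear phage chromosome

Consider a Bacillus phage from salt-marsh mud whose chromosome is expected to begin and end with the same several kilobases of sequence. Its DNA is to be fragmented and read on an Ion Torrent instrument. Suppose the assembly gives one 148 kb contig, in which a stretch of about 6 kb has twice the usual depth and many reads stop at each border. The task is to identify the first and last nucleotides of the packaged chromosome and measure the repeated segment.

The reads locate the ends approximately, and run-off Sanger sequencing places them to the base. Both stages are needed because, in Ion Torrent data from Bacillus phages with long direct terminal repeats, a read-edge peak can fall about 75 bp inside the real terminus. This holds even for a peak that dominates its neighbours, coincides with the change in depth and appears in related isolates. The repeat is real, but a length calculated from that peak is too short.

Begin by confirming that reads bridge the two ends of the contig. Then mark the region of roughly double coverage, which represents two repeat copies merged during assembly. Take the strongest 5′ and 3′ read-edge positions at its boundaries as candidate termini. At this stage the repeat length is a likely minimum, since either end could lie roughly 75 bp further out.

For each candidate, design a primer that lies inside the repeat, starts 150–250 bp away and points outward. Use these primers in separate Sanger reactions directly on DNA extracted from virions. The choice of template is essential, since a PCR product or library fragment has ends of its own.

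Each primer anneals to both repeat copies. From one copy, extension continues into the body of the genome. From the other, it reaches the end of the molecule, where Taq adds an untemplated A. The trace therefore shows an extra A and then continues at about half its former height. Call the last base before that A as the terminus. Check every trace for both features, and where neither appears, walk further with another primer or report the end as unresolved.

For the salt-marsh phage, sequence off both ends even if the first agrees perfectly with its peak. Map the two terminal bases onto the collapsed repeat as positions L and R, and report those coordinates with a repeat length of R − L + 1.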